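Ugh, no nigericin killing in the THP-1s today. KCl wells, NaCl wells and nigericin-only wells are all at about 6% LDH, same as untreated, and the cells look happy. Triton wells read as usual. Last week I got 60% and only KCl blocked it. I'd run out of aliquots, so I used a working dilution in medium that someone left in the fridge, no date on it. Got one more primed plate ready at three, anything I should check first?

That undated dilution is by far the likeliest culprit, so don't use it on the three o'clock plate. Nigericin isn't reliable after storage in medium, and your normal Triton signal says the LDH assay is fine.

Borrow a trusted frozen stock or dissolve powder in ethanol at 5 mM, about 3.7 mg/mL for the sodium salt. Dilute just before use to last week's dose, typically 10 µM. Keep your KCl and NaCl conditions, adding the salts 15 to 30 minutes beforehand, and include a vehicle control. If wells allow, add 20 µM fresh nigericin and the fridge dilution for comparison. Killing with fresh material alone settles it.

Before dosing, check that the LPS, cell density and any PMA treatment match last week's. Look for ballooning at 45 to 60 minutes, and if there's little, extend to two hours before harvesting. Save supernatant, because if fresh nigericin also fails, TNF will tell you whether the LPS worked, provided you collect it before washing off the priming medium. Low TNF calls for fresh LPS, while normal TNF makes me want a fresh vial of cells.

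If you can't get good nigericin by three, 5 mM neutralized ATP is an option, but THP-1 responses vary enough that I'd rather prime again another day. Freeze single-use aliquots when the new stock arrives.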